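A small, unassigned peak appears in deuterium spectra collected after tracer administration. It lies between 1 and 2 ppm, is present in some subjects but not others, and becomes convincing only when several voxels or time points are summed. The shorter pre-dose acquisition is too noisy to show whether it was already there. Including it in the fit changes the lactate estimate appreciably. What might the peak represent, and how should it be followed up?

Natural abundance deuterium in fat, near 1.3 ppm, is likeliest, since it overlaps lactate and varies with adiposity and voxel placement. Labelled alanine (1.5 ppm) comes next, then acetate (1.9 ppm).

Align the spectra on water, then sum by location and by time. Lipid should stay constant and be strongest near fat, whereas a metabolite should change after dosing. Check that the peak appears in independent halves of the data to exclude noise.

Next, scan an affected subject after washout, matching the summed post-dose duration. If the peak persists, fix its amplitude from that baseline and reduce fat contamination through voxel placement. Otherwise, try a constrained alanine or acetate component, confirming it in extracts if available.

Meanwhile, use one model for everyone and report lactate with and without the extra peak.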